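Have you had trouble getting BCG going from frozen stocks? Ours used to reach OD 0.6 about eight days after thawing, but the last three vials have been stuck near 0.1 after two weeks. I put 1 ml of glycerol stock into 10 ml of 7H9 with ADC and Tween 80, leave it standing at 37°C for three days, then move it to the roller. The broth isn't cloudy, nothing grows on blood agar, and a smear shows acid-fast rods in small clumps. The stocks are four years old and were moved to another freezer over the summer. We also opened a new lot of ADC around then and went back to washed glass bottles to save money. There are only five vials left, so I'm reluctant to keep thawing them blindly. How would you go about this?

I'd suspect detergent residue on the glass first, then the ADC, then warming during the freezer move. You can test the first two without thawing anything.

Borrow growing BCG and compare washed glass with disposable plastic, each with your ADC and a proven lot. Start at OD 0.05, and differences should show within a week. Meanwhile, pellet your stalled cultures and resuspend in 5 ml of proven medium in plastic, as they may recover.

If all four conditions grow, suspect the stocks. Thaw one vial, spin out the glycerol, and leave it standing in 5 ml until visibly growing. Plate some on 7H11 with OADC too, allowing three to four weeks.

Freeze a new bank from the first healthy culture, or order fresh seed if nothing recovers.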